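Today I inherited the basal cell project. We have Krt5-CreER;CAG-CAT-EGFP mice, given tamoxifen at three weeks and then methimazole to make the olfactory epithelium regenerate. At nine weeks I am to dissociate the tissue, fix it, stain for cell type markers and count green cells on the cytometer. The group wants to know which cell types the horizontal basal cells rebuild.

What would a dark neuron tell me? It might have another ancestor, or its reporter might have failed to recombine, stay on or be detected. With P0-Cre or Wnt1-Cre, this reporter can leave postnatal receptor neurons blank while their neighbours shine, yet P0-Cre with ROSA26-lacZ marks a subset. Swapping drivers would not expose that. Silencing is unproven and reports from other labs are mixed, so I need to check our animals.

My priority is therefore to breed Krt5-CreER to ROSA26-lacZ now, giving me a different locus and promoter under identical treatment.

Next, each reporter needs two controls. A germline Cre will test expression in regenerated tissue at nine weeks. I will divide labelled marker-positive cells by all marker-positive cells for each type, and wherever that falls far short of 100%, I cannot interpret a negative. That says nothing about recombination at three weeks, so I also need a ubiquitous CreER induced at that age, with basal cells scored.

I will detect both reporters with antibodies and set gates on Cre-negative tissue handled identically. Since dissociation destroys position, I will reserve some noses for sections, pairing OMP staining for neurons with tyramide-amplified anti-β-galactosidase. Labelling may be patchy, so I will dissociate the whole epithelium, space sections widely and tabulate by mouse, cell type and reporter. Labelled basal cells under uniformly blank neurons should make me doubt the reporter.

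If the reporters conflict, I will sort dark neurons for genomic PCR. A recombined allele would point to failed expression or detection. An intact one would not prove that Cre was never there.

Finally, positives record only Cre activity, so I must check where the driver is expressed. A second basal cell driver on the validated reporter, and ideally a trace without Cre, would strengthen the assignment.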